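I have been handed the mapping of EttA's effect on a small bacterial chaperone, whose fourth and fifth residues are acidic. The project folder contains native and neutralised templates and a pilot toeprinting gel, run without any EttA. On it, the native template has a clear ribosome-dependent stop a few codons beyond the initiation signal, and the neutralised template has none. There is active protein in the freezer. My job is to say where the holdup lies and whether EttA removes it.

What I need first is a signal that rescue could change. With early acidic residues I cannot assume one, since ribosomes may fall off and leave a blank lane at a real site. If that were my position, I would add the ATPase-deficient trap EttA-EQ2 as a third treatment on both templates, expecting some start-codon arrest as well as possible capture at the motif.

But the pilot shows a motif-dependent stop without the factor. These ribosomes stay put, so I have no reason to make the mutant.

I will translate each template with buffer or 5 µM active EttA, giving four main reactions. Alongside them I will run thiostrepton lanes to mark initiation, ribosome-free controls and sequencing ladders. Counting back about 15–16 nucleotides from the stop will give me the P-site codon.

If EttA clears the band, I will report a rescued stable stall. Before blaming either residue, I will mutate each in a reporter, because the P site could sit next to the one that matters.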